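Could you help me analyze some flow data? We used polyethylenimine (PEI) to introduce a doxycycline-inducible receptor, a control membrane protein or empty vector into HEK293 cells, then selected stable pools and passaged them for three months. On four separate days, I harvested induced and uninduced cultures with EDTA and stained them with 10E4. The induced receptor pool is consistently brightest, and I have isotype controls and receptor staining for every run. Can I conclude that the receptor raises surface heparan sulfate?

A hasty verdict that blamed PEI would throw away a valid comparison. That worry arises when cells are stained soon after transient transfection. PEI promotes internalization of heparan sulfate proteoglycans, and a protein that slows the loss can look brighter than depleted controls without changing resting levels.

Your pools have been growing for three months since that exposure. They have divided and replaced their surface proteoglycans many times, and you only switched the receptor on afterward. There is no PEI-induced loss left to counteract, so you do not need a second delivery reagent. Use the ordinary analysis for inducible lines.

1. Gate live single cells in the same way for every sample, and confirm that instrument settings were constant within each run. Your EDTA harvest is suitable because it avoids cleaving proteoglycans with trypsin.
2. Check from the receptor staining that induction put the protein on the surface on each day.
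3. Subtract the matching isotype median from each 10E4 median.
4. For each pool on each day, calculate F = induced / uninduced. Comparing a pool with itself allows for baseline differences acquired during selection.
5. Calculate D = log(F for receptor) − log(F for empty vector) for each day. This accounts for any general effect of doxycycline. Do the same for the control protein.
6. Average the four D values and form a 95% confidence interval as the mean ± 3.18 × SD / 2. Back-transform the mean and limits to give a fold change. The separate days are your replicates, however many cells you acquired.

If the interval lies above 1 and the control protein shows no comparable rise, report that inducing the receptor increases surface heparan sulfate in this pool, as measured by 10E4 staining. Show the four individual values alongside a representative histogram.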